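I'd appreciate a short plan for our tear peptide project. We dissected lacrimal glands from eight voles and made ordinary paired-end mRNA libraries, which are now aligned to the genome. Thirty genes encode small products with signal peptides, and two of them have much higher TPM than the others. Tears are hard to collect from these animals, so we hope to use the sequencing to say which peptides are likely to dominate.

Sequencing fragments come from untranslated as well as coding RNA, and some small-peptide genes yield mostly fragments of a long 3′ untranslated region. Their TPM can be enormous despite little peptide being made.

Begin by viewing coverage along your two leaders, especially the mature peptide regions. Next, score every coding gene as aligned bases inside its coding sequence divided by that sequence's length, without double-counting mates. Convert scores to parts per million within each vole, rank the means, and inspect any new leaders. Favour this order wherever untranslated reads explain the change, although only analysing tears can confirm it.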